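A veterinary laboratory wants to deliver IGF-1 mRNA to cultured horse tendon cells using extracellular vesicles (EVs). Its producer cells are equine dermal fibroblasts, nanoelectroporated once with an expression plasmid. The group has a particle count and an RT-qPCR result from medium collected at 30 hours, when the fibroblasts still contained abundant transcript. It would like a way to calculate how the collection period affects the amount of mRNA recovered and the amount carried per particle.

Conditioned medium is a mixture of vesicles released at different times, and after poration those vesicles need not be equally loaded. EV mRNA can peak as early as cellular mRNA, around 8 hours, and already be falling when particle release peaks around 12 hours. Cellular expression can stay high long afterward.

Let interval i supply Nᵢ particles and Mᵢ transcript copies. Its loading is Lᵢ = Mᵢ/Nᵢ. Copies and particles both add when fractions are combined, so collection through interval k gives:

Yield = M₁ + … + Mₖ = ΣM

Pooled loading = ΣM/ΣN = Σ(NᵢLᵢ)/ΣNᵢ

Pooled loading is thus an average weighted by particle number. A late interval with many particles and few copies lowers it while barely increasing yield. Omitting an early interval can remove some of the richest material. One 30-hour sample reveals neither effect, so the individual terms must be measured.

1. Prepare plasmid-porated, buffer-porated and untreated fibroblasts. Poration alone can increase particle release.
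2. Remove and replace all medium every 4 hours from the pulse to 32 hours, keeping each collection separate.
3. Purify small EVs by size exclusion and count Nᵢ.
4. Digest the extracted RNA with DNase and determine Mᵢ against a synthetic IGF-1 mRNA curve. Test early signals for plasmid with reactions lacking reverse transcriptase.
5. Evaluate both formulas at every endpoint. Stop where further fractions add many particles but little transcript.
6. Verify that the chosen pool contains full-length mRNA and produces IGF-1 in tendon cells.

A provisional window is 0–16 hours, with an 8–12 hour endpoint worth testing if copies per particle matter most. Those figures have a narrow basis in human adipose-derived stem cells on one device. The algebra carries over to horse fibroblasts, but the peak times must come from the laboratory's own series.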